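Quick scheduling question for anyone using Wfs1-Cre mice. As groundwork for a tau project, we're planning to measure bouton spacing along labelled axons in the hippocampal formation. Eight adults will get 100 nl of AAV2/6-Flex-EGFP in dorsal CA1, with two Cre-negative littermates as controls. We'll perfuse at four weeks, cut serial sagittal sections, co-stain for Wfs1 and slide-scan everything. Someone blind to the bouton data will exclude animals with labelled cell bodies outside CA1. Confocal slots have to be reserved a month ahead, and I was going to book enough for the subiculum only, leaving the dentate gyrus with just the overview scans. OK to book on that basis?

The labelled cells should be Wfs1-expressing pyramidal neurons in dorsal CA1, so the booking depends on where their axons go. In the standard rodent circuit, CA1 projects heavily to the subiculum, with further output to deep entorhinal cortex, and its pyramidal cells provide no substantial input to the dentate gyrus. That description comes from normal adult anatomy. Does it apply here? These are adults receiving only a reporter, and although the work prepares for a tau project, nothing described introduces pathology that might cause sprouting.

Could another population become labelled? Wfs1 is also expressed in entorhinal layer II cells that project to CA1, and AAV6 can travel retrogradely, so this is a real possibility. However, those neurons would have fluorescent cell bodies outside CA1. Serial sagittal sections, complete slide scanning and the blinded exclusion already provide a way to find and remove such animals.

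Spread into the underlying dentate gyrus is limited by the small injection, and expression there would also require Cre or vector leak. The Cre-negative littermates test for leak, the Wfs1 stain checks cell identity, and any labelled granule or mossy cells would trigger the same exclusion. Some CA1 interneurons do send axons across the fissure, but they are not the population this driver is expected to label, and an occasional fibre would hardly support a useful spacing analysis.

What would be lost if something unexpected did appear in the dentate gyrus? The overview scans may not resolve individual boutons, but they should reveal an appreciable axonal projection, and the fixed sections would remain available. The cost would be a wait for another slot in an unlikely event. Reserving dentate time now would very probably mean paying to image a region with almost nothing to measure.

Yes, book the confocal for the subiculum only and leave the dentate gyrus to the overview scans.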